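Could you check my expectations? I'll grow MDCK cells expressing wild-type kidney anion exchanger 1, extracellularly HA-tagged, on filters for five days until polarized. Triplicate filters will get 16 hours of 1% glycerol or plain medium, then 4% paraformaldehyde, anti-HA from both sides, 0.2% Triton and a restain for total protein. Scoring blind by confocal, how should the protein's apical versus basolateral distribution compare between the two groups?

Wild-type kidney anion exchanger 1 carries basolateral sorting information and normally reaches that surface efficiently in polarized MDCK cells. Glycerol can stabilise folding proteins, but it supplies no apical targeting signal, and the wild type has little folding defect to correct.

One possible concern is that 16 hours of glycerol could loosen tight junctions and let the membrane domains mix. However, 1% glycerol is only about 0.11 to 0.14 M, and it permeates cells, so the initial osmotic shrinkage should subside early in the incubation. Changing the result would require a sustained loss of polarity, well beyond a transient increase in leakiness. That is unlikely at this dose in an established five-day monolayer. Because antibody is applied from both sides and position is read by confocal microscopy, a small leak would not itself create apical signal.

Antibody access also deserves consideration, since the filter and narrow lateral spaces can weaken basolateral staining, and paraformaldehyde can slightly permeabilise some cells. Both effects should be similar between groups, and the restain after Triton will reveal protein missed in the first round. Neither is likely to produce a false shift between domains.

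The protein should therefore be predominantly basolateral in both groups, with little or no apical staining and no appreciable difference in distribution. Expect lateral outlines in horizontal sections and lateral and basal signal in vertical sections, with some additional intracellular protein visible after permeabilisation.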